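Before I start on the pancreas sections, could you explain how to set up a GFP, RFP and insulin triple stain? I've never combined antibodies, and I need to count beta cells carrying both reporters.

Use primaries from three different species, so that each secondary recognizes only one. I'd start with chicken anti-GFP at 1:1000, rabbit anti-RFP at 1:500 and guinea pig anti-insulin at about 1:500, or as its datasheet suggests. Choose an anti-RFP validated for your red protein and tested against GFP. Many are specific, but an occasional one also binds GFP and makes GFP-only cells look double-positive. Pair the primaries with highly cross-adsorbed donkey secondaries: 488 for GFP, 568 or Cy3 for RFP, and 647 for insulin.

For formaldehyde-fixed cryosections of about 10 µm, wash in PBS and block for an hour in 5% donkey serum with 0.2% Triton X-100. Mix all three primaries in that buffer and incubate overnight at 4°C in a humid box. Wash three times for 10 minutes, then add the secondaries together at 1:500 with DAPI for an hour at room temperature in the dark. Wash again and mount in antifade. Paraffin sections need dewaxing and usually 20 minutes of heat retrieval in pH 6 citrate first. If both reporters are bright in cryosections, you can simply stain for insulin and use their native fluorescence.

Pilot each antibody alone on spare sections, and include secondary-only and reporter-negative controls. The most valuable controls are GFP-only and RFP-only tissue given the full stain, because cross-reaction or bleed-through creates exactly the double positives you want to count. Without such tissue, singly transfected cells are a reasonable substitute. If either control lights up in the wrong channel, omit each primary in turn to find the source. If red in GFP-only cells disappears without anti-RFP, replace that antibody and repeat the controls before counting.

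Collect confocal stacks with sequential channels and identical, unsaturated settings, and set thresholds from the single-reporter controls. Count a cell only when its nucleus is surrounded by insulin and both reporters belong to that same cell through several planes, since tightly packed islet cells overlap in projections. Report double positives as a fraction of all insulin-positive cells per mouse. Aim for at least 1,000 beta cells per animal, counted blind across many islets in sections at least 100 µm apart.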